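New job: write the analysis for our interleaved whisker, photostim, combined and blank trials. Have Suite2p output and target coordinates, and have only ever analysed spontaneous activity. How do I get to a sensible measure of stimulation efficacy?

Measure efficacy as each target's response on photostim trials relative to blanks. Keep combined trials out of this measure, since whisker input changes the response.

First, map target coordinates onto the registered mean image and match them to Suite2p ROIs within about half a soma diameter. Check the overlay, including rejected ROIs. Suite2p can miss silent cells, so draw missing targets manually or you'll inflate your success rate.

Subtract 0.7 times the neuropil, then use recorded triggers to build a trials by cells by time array. Calculate ΔF/F against the second before onset, watching for near-zero baselines. Drop frames contaminated by stimulation and average roughly 500 ms after offset, using identical windows for every trial type.

Call a target responsive if it exceeds blanks in a permutation test at a 5% false discovery rate. Report the responsive fraction, mean amplitude across all targets, and reliability, meaning the fraction of trials above that cell's 95th percentile on blanks. Plot non-target responses against distance from the nearest target to assess spread.

Then compare combined minus whisker with photostim minus blank to see whether efficacy changes during sensory input, selecting responders and grouping them by whisker response on held-out trials. In layer 2/3 barrel cortex, cells well driven by contralateral whiskers tend to keep their efficacy while inhibition reduces it in the rest, so a pooled average can misrepresent both.

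Before any statistics, plot a trial-averaged post-minus-pre image. Bright somata at your coordinates quickly confirm both timing and alignment.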